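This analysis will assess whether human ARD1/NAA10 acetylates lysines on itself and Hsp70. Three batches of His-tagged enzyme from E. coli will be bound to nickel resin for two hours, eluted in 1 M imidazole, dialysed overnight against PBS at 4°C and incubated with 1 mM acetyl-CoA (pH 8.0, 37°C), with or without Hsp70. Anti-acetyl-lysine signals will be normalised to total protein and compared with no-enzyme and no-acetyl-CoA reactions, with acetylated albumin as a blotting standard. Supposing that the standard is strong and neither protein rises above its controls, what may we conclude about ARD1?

Consider what an ARD1 molecule goes through before it meets your substrate. It is made in E. coli without NAA15, the partner that normally wraps around much of its surface. It spends two hours crowded on resin, leaves in 1 M imidazole, and then sits all night in PBS with no stated reducing agent, glycerol or cofactor. Cold slows damage, but those hours give an unpartnered, aggregation-prone subunit time to oxidise and associate into oligomers. These can stay soluble and look perfectly normal on a denaturing gel. Only then is it warmed to 37°C and asked to work.

Would enough activity be lost to matter? Many enzymes tolerate overnight dialysis, but any lysine acetylation by ARD1 is likely to be weak to begin with. It must also exceed the chemical acetylation that 1 mM acetyl-CoA produces at pH 8.0, so even a partial loss of active monomer could bury it. I think that is a likely route to a negative result here. Your controls cannot see it: acetylated albumin shows that the blot works, total protein counts active and inactive molecules alike, and three batches prepared identically would share the same damage.

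You could conclude only that these dialysed preparations showed no detectable lysine acetylation. You could not conclude that ARD1 lacks the activity, and I would suspect inactivation during preparation first. Assay the enzyme immediately after rapid desalting into buffer with reductant, or use freshly isolated monomer from size exclusion, alongside a dialysed portion of the same batch. Include a catalytically impaired mutant to measure chemical background, and check N-terminal acetylation of an acidic peptide, such as one beginning EEEI, to show that the enzyme is active. Signal from fresh but not dialysed enzyme would identify a preparation artefact, while a negative from fresh, demonstrably active monomer would be real evidence against the activity under these conditions.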